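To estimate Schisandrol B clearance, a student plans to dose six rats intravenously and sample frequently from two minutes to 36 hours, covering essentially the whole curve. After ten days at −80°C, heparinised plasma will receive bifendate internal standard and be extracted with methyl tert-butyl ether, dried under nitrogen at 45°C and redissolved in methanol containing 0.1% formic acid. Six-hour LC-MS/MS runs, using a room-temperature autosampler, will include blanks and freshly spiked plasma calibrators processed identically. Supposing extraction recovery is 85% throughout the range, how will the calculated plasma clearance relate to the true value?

Since clearance is dose divided by the area under the curve, what matters is whether anything makes your samples read differently from calibrators of the same concentration. Extraction loss is shared, because the calibrators are spiked into plasma before extraction and also yield 85%. Cancellation could fail if circulating drug were harder to extract than freshly added drug, but reversible protein binding equilibrates quickly and is disrupted by the solvent in both. Bifendate needn't have the same recovery as the analyte, only a consistent one.

The main thing that isn't shared is storage. Your samples spend ten days frozen and are then thawed, while the calibrators are fresh, so any loss there would lower the area and inflate clearance. It would take a loss of about 17% to raise clearance by 20%. That is unlikely for Schisandrol B, a lignan with methoxy groups, a methylenedioxy ring and a tertiary alcohol, but no ester for rat plasma esterases to attack. Its metabolism depends mainly on oxidative enzymes that plasma essentially lacks, and chemical change at −80°C should be negligible.

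Drying at 45°C is common to samples and calibrators, although their time in the autosampler can differ by up to six hours. A tertiary alcohol can dehydrate in acid, but 0.1% formic acid in methanol at room temperature is too mild to make appreciable loss likely. Bifendate's methyl esters should also survive those conditions. Quality controls frozen alongside the samples and injected at both ends of a run would document both storage and autosampler stability.

With sampling covering essentially the whole curve, your calculated plasma clearance should match the true value within ordinary experimental error. The 85% recovery is already built into the calibration, so don't correct for it again. Dividing the concentrations by 0.85 would overstate the area by about 18% and make clearance 15% too low.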